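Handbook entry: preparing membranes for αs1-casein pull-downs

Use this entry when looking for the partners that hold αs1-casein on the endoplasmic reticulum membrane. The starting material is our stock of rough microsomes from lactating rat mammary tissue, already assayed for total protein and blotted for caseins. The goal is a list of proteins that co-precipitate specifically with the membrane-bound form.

1. Skip carbonate stripping, because it leaves luminal proteins that float and could masquerade as partners.
2. Incubate microsomes for 30 minutes at 4°C with protease inhibitors in 25 mM HEPES-KOH pH 7.4, 150 mM NaCl, 20 mM EDTA, 5 mM DTT, 0.3% Tween 20 and 0.1% saponin. This opens vesicles and dissociates micelles while sparing bound αs1-casein.
3. Pellet (110,000 g, one hour) and wash to remove released cargo.
4. Before pull-downs, verify that β-casein and protein disulfide isomerase have gone and calnexin remains, since the buffer's advantage has only qualitative support.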